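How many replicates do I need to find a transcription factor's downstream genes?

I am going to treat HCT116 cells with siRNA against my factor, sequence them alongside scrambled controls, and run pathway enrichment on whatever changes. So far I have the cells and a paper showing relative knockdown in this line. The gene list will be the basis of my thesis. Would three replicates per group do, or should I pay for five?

Best answer: A list made now could credit your factor with purely off-target changes, and extra replicates would only make them more significant. Relative knockdown does not show how much transcript existed.

First download HCT116 controls from several unrelated RNA-seq studies. Divide your factor's value by the protein-coding total and multiply by a million. If it stays below roughly one while modest genes such as TBP are well detected, choose an expressing line. Stocks differ, so let raw Ct values and a validated blot from your own cells decide. Budget for replicates once expression is clear.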